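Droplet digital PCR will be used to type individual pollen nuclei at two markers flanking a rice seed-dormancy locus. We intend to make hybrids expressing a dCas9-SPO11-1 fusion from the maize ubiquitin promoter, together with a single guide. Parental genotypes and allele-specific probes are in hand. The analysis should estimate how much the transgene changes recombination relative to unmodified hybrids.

Pollen comparisons will begin only after a fusion built from genomic SPO11-1, with its introns, rescues sterile spo11-1 homozygotes. The shorter cDNA form is excluded because it is unlikely to supply meiotic function.

Droplets can also yield false recombinants, potentially as many as true ones. We will therefore type pooled parental pollen concurrently and estimate enhancement as (modified − pool)/(unmodified − pool), each term being recombinants per genotyped nucleus. Confidence intervals will incorporate all three counts.

Support for stimulation is limited and inconsistent between groups, so positive findings will require confirmation in marker-heterozygous descendants.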